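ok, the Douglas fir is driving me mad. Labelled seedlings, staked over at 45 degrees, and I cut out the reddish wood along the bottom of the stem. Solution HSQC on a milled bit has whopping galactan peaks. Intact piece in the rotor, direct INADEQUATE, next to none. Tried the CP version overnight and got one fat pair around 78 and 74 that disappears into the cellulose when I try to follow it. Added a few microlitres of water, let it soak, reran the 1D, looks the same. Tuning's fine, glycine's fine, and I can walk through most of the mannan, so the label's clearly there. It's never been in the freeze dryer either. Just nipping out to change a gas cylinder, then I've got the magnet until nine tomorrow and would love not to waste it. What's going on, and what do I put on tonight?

Put on a CP-PDSD with 30 ms mixing, then the same on opposite wood from the upper side of the stem, so you can subtract slices. My bet is that your fat pair is the galactan, whose C4 and C3 fall near 78 and 74 ppm. In compression wood, even never dried, it can be much stiffer and more disordered than pectic galactan, so a short recycle delay suppresses it and its lines stay broad in either INADEQUATE. Its other carbons lie under cellulose. Milling and solvent free it up, and HSQC exaggerates mobile chains.

Short mixing keeps cross peaks mostly within one residue, so you can read the whole ring from C4. I'd spend the night like this:

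- Take half an hour for a 1 ms CP and direct spectra with 2 s and 30 s delays, since conifers may differ. A 78 ppm shoulder that shows in CP and grows at 30 s supports rigid galactan.
- Run the PDSD at about 12 kHz spinning, with a 2 s recycle delay and 6 to 8 ms of indirect evolution. Save it in two-hour blocks.
- Give the opposite wood half the time, with identical settings. It should have far less galactan, making it your best control, though upright wood should also do. If you can't swap rotors tonight, record it next session.

Process both identically and take slices at 78.5 ppm for 4-linked galactose and 69.5 for terminal galactose. Scale the spectra to match cellulose at 89, then subtract opposite from compression. In the 78.5 difference, look for broad peaks at 105, 72 to 76 and about 62 together. Vary the scaling and trust only peaks that stay put. Opposite wood has some galactan too, so this gives assignments rather than amounts. Compare with the 89 and 84 slices to judge cellulose spillover. Two other outcomes are worth checking:

- If 78 connects mainly to 102 and 64, the pair is probably threefold xylan.
- If the shoulder is clear at 30 s but weak in both CP and the 2 s spectrum, intermediate motion may be spoiling CP and decoupling. Try CP 20 to 30 K colder, within probe limits, retune, and run both PDSDs there if the shoulder grows relative to cellulose.

If it's still ambiguous, send an offcut for sugar analysis to learn how much galactose you're really looking for. Skip further soaking, which you've already shown doesn't help.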